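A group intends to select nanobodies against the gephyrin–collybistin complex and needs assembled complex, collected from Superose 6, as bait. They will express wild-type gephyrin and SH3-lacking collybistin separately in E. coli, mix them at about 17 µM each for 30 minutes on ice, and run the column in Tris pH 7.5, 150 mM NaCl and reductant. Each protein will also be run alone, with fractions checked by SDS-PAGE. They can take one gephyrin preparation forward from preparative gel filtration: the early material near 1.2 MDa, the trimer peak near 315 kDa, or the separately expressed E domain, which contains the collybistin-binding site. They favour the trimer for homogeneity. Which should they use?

The three preparations share a binding site but differ in how they present it. Gephyrin trimerises through its G domain, while its E domain can dimerise and link trimers into larger assemblies. The 1.2 MDa material corresponds to roughly four trimers by apparent mass, so it may be a functional higher oligomer. Selecting the neatest peak could therefore discard the state that holds collybistin best.

Suppose the trimer mixture gave only two separate peaks. Autoinhibition would be an unlikely explanation, because the SH3 domain is gone, and the salt, pH and reductant are unremarkable. Dissociation would be a strong candidate. Mixing at 17 µM can populate a weak complex, but the column dilutes it and continually separates the partners, so recovery requires slow release or efficient rebinding. The isolated E domain faces the same difficulty, with only two sites per dimer and none of the surrounding scaffold. The larger assembly offers many neighbouring sites, and possibly surfaces formed only when trimers associate. That gives it the best prospect of retaining collybistin, although it does not prove that the trimer would fail.

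Now suppose collybistin appeared in early fractions with the large material. It could have aggregated by itself, but the collybistin-only run would expose that. It could also be sticking to misfolded gephyrin, which the single-protein runs cannot exclude. This is a real risk for nanobody selection, since aggregate would yield binders to irrelevant surfaces. A nominal 1.2 MDa species lies within the resolving range of Superose 6, which is compatible with an ordered assembly but does not establish folding.

They should take the early 1.2 MDa material forward, with one check before selection: test whether it binds a glycine receptor β-loop peptide, which requires a folded E domain, comparably to the trimer. If it does, and collybistin shifts into the gephyrin fractions, they should collect those as bait. If it binds poorly, they should treat that batch as aggregate and prepare fresh oligomer.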